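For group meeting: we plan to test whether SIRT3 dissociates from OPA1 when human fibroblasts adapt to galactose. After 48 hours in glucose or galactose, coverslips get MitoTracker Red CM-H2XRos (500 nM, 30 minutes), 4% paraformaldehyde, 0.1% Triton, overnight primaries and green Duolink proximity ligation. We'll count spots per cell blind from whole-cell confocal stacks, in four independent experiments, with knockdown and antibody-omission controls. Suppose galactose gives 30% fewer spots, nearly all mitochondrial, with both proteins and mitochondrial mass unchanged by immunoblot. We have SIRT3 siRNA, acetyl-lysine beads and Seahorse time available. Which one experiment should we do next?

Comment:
A 30% fall would tempt us toward OPA1 acetylation or a SIRT3 knockdown on the Seahorse. Both assume that fewer spots mean less association, though, and galactose could change acetylation and respiration by many other routes. We should first ask what else differs between our coverslips.

Less protein or fewer mitochondria would be the easy explanation, but the immunoblots argue against it. Galactose can also rearrange the network, yet whole-cell stacks prevent us from losing spots to another focal plane, and merging should be minor unless they are crowded. Antibody access is harder to dismiss, since SIRT3 sits in the matrix, which can condense in respiring mitochondria. Our knockdown and omission controls establish specificity without showing equal detection in both media.

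Then there is the counterstain. CM-H2XRos is a reduced dye that must be oxidized before it accumulates according to membrane potential, and its chloromethyl group then attaches to protein thiols. Galactose pushes cells toward respiration and can alter both oxidation and potential, so the same 500 nM may deliver different internal doses. That is a substantial loading of a reactive compound, applied to living cells in exactly the compartment we are measuring. It could disturb mitochondrial function or modify proteins before fixation, and extra red background could affect spot detection. Direct quenching seems less likely, because each amplified product carries many fluorophores, mostly beyond energy-transfer range. Still, a dye effect would follow the medium, repeat in all four experiments and survive blind counting.

We will therefore repeat the ligation assay in glucose and galactose, each with and without MitoTracker, using total spots per cell since we would already know their location. As one precaution, we will include SIRT3-only ligation coverslips to check access. The dye artifact is a real risk, though probably less likely than not. If the drop persists without dye while SIRT3 detection holds steady, we can be reasonably confident of reduced proximity and pursue its consequences.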